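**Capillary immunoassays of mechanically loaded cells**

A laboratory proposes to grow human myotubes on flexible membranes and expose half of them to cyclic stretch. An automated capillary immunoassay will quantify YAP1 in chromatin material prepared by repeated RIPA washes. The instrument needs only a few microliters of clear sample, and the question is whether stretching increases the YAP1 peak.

A sensitive detector can measure only what the preparation delivers. Cultured human skeletal muscle cells lose YAP1 from their DNA-containing pellets during RIPA extraction, whatever instrument follows. Small, reproducible peaks may therefore reflect the washes more than the stretch. The reversible crosslinker DSP stops this loss when applied to intact cells.

The following amounts suit the area of a 10 cm dish.

1. Immediately after stretching, rinse the cells and apply 6 mL of 1 mM DSP in PBS. Leave for 30 minutes at room temperature. This is the decisive step, and a membrane processed without DSP shows its effect.
2. Add 180 µL of 1 M Tris pH 8.0 and wait 15 minutes to inactivate leftover reagent.
3. Remove bulk protein with 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 6 M guanidine hydrochloride, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, supplemented with RNase and protease inhibitors.
4. Pellet at 15,000 × g for 10 minutes. Wash five times, using 400 µL PBS each time.
5. Sonicate in 100 µL of that buffer made without guanidine. Follow with 30 minutes of micrococcal nuclease digestion at 37°C in 2 mM CaCl₂.
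6. Clarify at 20,000 × g for 30 minutes, and open the crosslinks with DTT in sample buffer.

The supernatant holds only around half of the retained YAP1, and histones remain behind, so they cannot serve as its loading control. Blot both fractions when setting up, and confirm that the capillaries tolerate the buffer. Since the extract includes proteins from mitochondria and the cytoskeleton, attribute a larger peak to binding only with support from a mock digest and ChIP-qPCR.

To ask merely whether stretch moves YAP1 into nuclei, use routine fractionation, validated against immunofluorescence because not all laboratories obtain the same recovery. To measure it after harsh washing, crosslink on the membrane and then harvest.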